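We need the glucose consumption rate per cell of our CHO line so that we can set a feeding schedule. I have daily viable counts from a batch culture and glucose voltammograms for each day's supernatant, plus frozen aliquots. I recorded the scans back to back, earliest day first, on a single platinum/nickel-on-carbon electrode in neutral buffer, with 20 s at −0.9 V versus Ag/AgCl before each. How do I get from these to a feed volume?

Ordinarily you would convert the peaks to concentrations and regress them against cumulative cell-days. The flaw is that this electrode loses response over consecutive scans despite the −0.9 V step. Your run order matches culture age, so that loss would count as consumption and inflate the rate.

Remeasure the aliquots with a −0.2 V recovery period after each scan. Nickel does the sensing, with platinum providing local alkali, and a mild negative bias is thought to free gluconate from the nickel. Avoid the positive cleaning familiar from platinum work, since as little as 0 to +0.2 V makes matters worse.

1. Set up an unstirred sequence of −0.9 V for 20 s, an immediate 50 mV/s sweep from 0 to +0.8 V and back, and **−0.2 V for 60 s**. Swap solutions only after that hold.
2. Prepare fresh electrodes with five passes in clean buffer.
3. Challenge separate electrodes with repeats of your most concentrated standard, omitting the hold on one and varying it around −0.2 V on the others. Use the least drifting option, because the suggested values are only a starting point.
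4. Calibrate the absolute ratio of the anodic current near +0.7 V to the cathodic current near +0.5 V. Dilute the supernatants into its measured linear range.
5. Read them in shuffled order with recurring standards. Require clean blanks, good spike recovery in spent medium and steady individual currents, as a ratio may stay level while sites disappear.
6. Integrate viable cell density over time. Plot dilution-corrected glucose against that integral for the growth phase you intend to feed. The negative of the slope is q. With glucose in mM and the integral in million cell-days per mL, q is in pmol per cell per day.
7. Calculate daily feed in liters as q × expected mean density in million cells per mL × culture volume in liters / feed glucose in mM.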